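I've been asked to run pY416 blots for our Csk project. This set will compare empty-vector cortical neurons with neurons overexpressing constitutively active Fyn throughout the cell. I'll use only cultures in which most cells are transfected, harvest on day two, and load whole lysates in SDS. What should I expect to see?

Poor transfection is the obvious fear, but those cultures won't be used. What about grinding all the compartments together? An average hides a change if it occurs in one corner while everything else stays put. With Csk knockdown, activation near the plasma membrane can scarcely show in lysate, probably because internal kinase is unaffected. For that job I would biotinylate the surface, lyse without SDS and compare the streptavidin pull-down with its input.

But that problem depends on the change being local, and this Fyn is active all over the cell. The lysate itself should therefore show clearly more pY416 than the vector control. I'll lyse in SDS, load equal protein and read the bands in the ordinary way.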